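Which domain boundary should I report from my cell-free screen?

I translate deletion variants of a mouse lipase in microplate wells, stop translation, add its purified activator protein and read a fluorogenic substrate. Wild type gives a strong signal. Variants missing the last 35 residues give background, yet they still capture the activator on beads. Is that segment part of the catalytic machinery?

Best answer: You can't tell until you make those variants with the activator already there. It may double as a chaperone, shielding a surface that otherwise aggregates. Wild type might recover from late addition because its tail recruits the activator, while a shortened chain binds but stays inactive. Neither of your controls excludes that.

Co-translate the activator with every variant and with wild type. Compare rates per enzyme at saturating activator, relative to wild type, for both protocols. If co-translation restores activity, catalysis doesn't require those 35 residues.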